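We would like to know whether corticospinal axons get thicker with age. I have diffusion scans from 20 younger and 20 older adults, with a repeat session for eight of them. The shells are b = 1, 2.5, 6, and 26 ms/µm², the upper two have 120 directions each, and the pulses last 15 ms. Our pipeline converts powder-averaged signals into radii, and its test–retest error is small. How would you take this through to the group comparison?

Before comparing ages, find out whether one axonal compartment explains your signal. A small retest error cannot tell you, because any glial contribution would be present on both days. Your upper shells provide two radii that must coincide if the model is right.

1. Fit each upper shell with spherical harmonics up to order six, using a Rician likelihood. Divide the order-zero and order-two coefficient norms by the unweighted signal to get the spherical mean (SM) and spherical variance (SV).

2. Average those features within tract segments, targeting an SNR of 100 or better. Leave out crossings and strongly fanning regions, where SV collapses. Simulate pure cylinders at your noise level to see how much disagreement noise alone creates.

3. Get the intra-axonal parallel diffusivity D∥ from a standard-model fit to b ≤ 6.

4. Calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) twice, once with y = √b·SM and once with y = b^(3/2)·SV/(2bD∥ − 3). Shells 1 and 2 are b = 6 and 26. In κ = 7γ²G²δ/(48D₀), γ is the gyromagnetic ratio, G the gradient strength, δ the pulse length, and D₀ about 2.5 µm²/ms. This assumes δ ≫ r²/D₀ and negligible extracellular signal.

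5. Test the paired differences in each segment. For each person, compute Lin's concordance between the two profiles, plus its accuracy coefficient, which is concordance divided by Pearson correlation. You want no consistent offset and values approaching those between your repeat sessions. This is the deciding step.

6. Vary both diffusivities, especially D∥ over about 2.0–2.6 µm²/ms, and see whether any gap follows fiber dispersion. Do not accept a fix that needs implausible values.

If the gap remains, compare your groups on both measures and call them effective MR radii. Switching to SV alone will not remove glia. Cell bodies cancel, but thick processes can enlarge both estimates, typically SM more, so glial aging could resemble axon thickening. That explanation rests on simulation and is unproven in tissue. Even matching radii would not establish that an age effect is axonal.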